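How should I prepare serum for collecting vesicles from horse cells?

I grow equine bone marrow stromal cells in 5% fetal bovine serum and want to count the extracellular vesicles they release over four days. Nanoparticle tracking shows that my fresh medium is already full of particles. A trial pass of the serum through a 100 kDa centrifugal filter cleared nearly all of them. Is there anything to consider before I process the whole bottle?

I would use polyethylene glycol (PEG) precipitation for that bottle. Your membrane also holds back most serum protein and about half the activity of the growth factor TGFβ. Cells fed the filtrate can remain viable yet divide slowly and yield fewer vesicles, even with 10% serum. PEG clears particles about as well and leaves roughly four times as much protein.

Add 25 mL of sterile 50% w/v PEG 6000 to each 100 mL of serum, giving 10% PEG. Leave it overnight at 4°C, then spin at 1,500 × g for 30 minutes. Sterile-filter the supernatant and use it at 5%, which equals 4% original serum.

Evidence for this recipe is narrow and may not carry over to horse cells, so first compare four-day cell counts against matched untreated serum. Estimate yield by subtracting the particle count of identically processed cell-free medium. Up to 0.5% PEG remains in culture, with untested effects on vesicles, so include that blank and a PEG-only control in any functional assay.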